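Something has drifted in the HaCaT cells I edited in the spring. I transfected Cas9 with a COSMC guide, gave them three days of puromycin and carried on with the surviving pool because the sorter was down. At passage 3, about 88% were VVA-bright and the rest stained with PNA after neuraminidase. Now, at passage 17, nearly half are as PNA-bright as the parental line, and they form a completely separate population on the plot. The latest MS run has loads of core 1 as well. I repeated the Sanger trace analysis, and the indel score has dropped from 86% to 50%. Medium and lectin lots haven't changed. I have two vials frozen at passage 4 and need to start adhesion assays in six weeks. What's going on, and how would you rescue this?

Cells with functional COSMC have most likely outgrown your knockouts. Puromycin enriched for transfected cells but left about 12% unedited or carrying harmless in-frame changes. Getting from there to half takes only about a 15% advantage per passage. The separate PNA-bright population, falling indel score and returning core 1 all agree, so the fix is to purify the knockouts.

Thaw one passage 4 vial now and keep the other in reserve. After a passage or two, treat with neuraminidase, stain, and sort live, single, VVA-bright, PNA-negative cells, using treated parental cells to set strict gates. Keep the lectins dilute and azide-free, and filter just before sorting, because they clump cells. Collect a few hundred thousand as a bulk population, check them after a week, and re-sort if more than about 1% are PNA-bright. Freeze plenty of vials by week four. This is your best route to assays in six weeks, and it averages out clonal differences in adhesion. If the thaw is poor, sort the current culture.

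At the same sort, put single cells into three or four 96-well plates with about 50% conditioned medium. HaCaT cells can clone slowly, so allow four to six weeks and treat these as confirmation and a permanent stock. Keep three clones with only frameshift alleles and no PNA-bright cells. If the sorter is still down, deplete neuraminidase-treated cells with biotinylated PNA and streptavidin magnetic beads, twice if needed, and clone by limiting dilution.

For the assays, use cells within about five passages of the new bank and run VVA and PNA flow alongside each experiment, since even a small residue can expand again. Compare them with mock-sorted parental cells at similar passage and confluence, and allow several days after sorting for sialic acids to recover and bound lectin to clear. Re-expressing COSMC will later show whether any phenotype is specific. Treat data from the later passages, including that MS run, as coming from a mixed population.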